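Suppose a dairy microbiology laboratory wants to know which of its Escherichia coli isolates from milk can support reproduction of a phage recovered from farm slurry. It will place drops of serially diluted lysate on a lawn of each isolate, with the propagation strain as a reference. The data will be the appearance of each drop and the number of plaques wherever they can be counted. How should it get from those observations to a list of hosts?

A list based only on plaques could omit isolates that produce phage, while a list based on zones could include isolates that produce none. The reason lies in what each observation requires.

A plaque needs both the production of progeny and enough local spread to become visible. Counts near the reference therefore demonstrate replication of the bulk stock. A zone under a concentrated drop requires only that lawn growth be impaired, which can happen without progeny. An opaque zone with no plaques thus leaves production undetermined.

In clinical Klebsiella pneumoniae, a minority of such isolates do raise the titre in broth. Poor spread in the lawn is one possible, unproven explanation. The behaviour is not established for these E. coli, so it is something to check for by measuring production directly in every zone-only pair.

1. Add 0.1 phage per cell to exponential-phase cells in LB and measure the starting titre, T0. A small input makes new phage easier to detect.
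2. Provide a cell-free phage control to reveal drift, a propagation-strain infection to show that amplification is possible, and an uninfected isolate to reveal spontaneous phage release.
3. Incubate for 24 hours at 37 °C and 110 rpm, the conditions used for Klebsiella.
4. Remove cells and measure the final titre, T24, on the propagation strain, since the test isolate shows no plaques to count.
5. Calculate R = T24/T0 in independent repeats. A reasonable positive is R reproducibly above 1 by more than titration error and any cell-free change. R need not reach 10.

A failed propagation control calls for repetition, and plaques from the uninfected isolate call for identifying the progeny before scoring. Because R counts anything that plaques on the reference lawn, it cannot distinguish bulk growth from an enriched variant or a prophage released on infection.

The laboratory should therefore list positives separately as hosts that amplify in broth, and exclude the other zone-only isolates as showing no detected amplification under these conditions.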